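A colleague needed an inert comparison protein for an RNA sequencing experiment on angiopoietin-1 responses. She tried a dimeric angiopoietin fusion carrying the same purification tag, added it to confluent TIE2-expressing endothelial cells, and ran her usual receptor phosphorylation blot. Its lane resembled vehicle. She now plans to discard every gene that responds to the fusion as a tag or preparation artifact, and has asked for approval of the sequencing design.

The gene filter is safe only if the fusion leaves TIE2 inactive, which has not been established. A dimeric ligand may signal through a minor receptor population at intercellular contacts that scarcely registers in a lysate. She could then discard real TIE2 targets.

Before preparing libraries, she should stimulate confluent coverslips for sixty minutes with vehicle, angiopoietin-1, angiopoietin-2 and fusion doses spanning the planned concentration. After fixing and staining for nuclei, TIE2 and phospho-TIE2 (Tyr992), she should collect unsaturated images under identical settings. She then needs several hundred randomly selected junction outlines per condition, drawn blind to phosphorylation. Within each, she should divide background-corrected phospho signal by background-corrected total signal.

An increase over vehicle that holds across at least three independent experiments disqualifies the fusion, and an unrelated tagged protein should replace it. An unchanged ratio with working controls supports keeping it at that dose. The imaging evidence is limited and does not predict transcription, so she should retain a vehicle arm and test doubtful genes after TIE2 knockdown.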